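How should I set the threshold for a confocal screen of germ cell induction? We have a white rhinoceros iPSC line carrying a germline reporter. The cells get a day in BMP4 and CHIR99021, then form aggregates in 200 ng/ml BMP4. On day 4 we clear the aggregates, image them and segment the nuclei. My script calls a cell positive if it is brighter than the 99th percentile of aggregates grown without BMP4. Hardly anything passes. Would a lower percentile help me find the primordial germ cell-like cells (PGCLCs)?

Best answer: Change the reference sample, because those BMP4-free aggregates may be your best induction. They already received BMP4 and a WNT agonist. In some lines, more BMP4 after that suppresses PGCLC formation, even though specification depends on BMP. Your script forces the reference wells to read 1% positive however many PGCLCs they hold.

Start by resetting the threshold with undifferentiated cells and reporter-free aggregates, cleared and imaged identically. Rescore your saved images, then run this experiment:

1. Preinduce for 24 hours on fibronectin in 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Extra time or activin A can lower induction.
2. Seed 6,000 cells per well in Advanced RPMI 1640 containing 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 2.5 µM IWR1, and 10 µM each of Y-27632, forskolin and bpV(HOpic).
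3. Test 0, 10, 50 and 200 ng/ml BMP4 with equal replication. The curve may fall from the very first point.
4. If every dose performs poorly, drop additives singly before increasing anything. Losing IWR1 or forskolin is likely to hurt, while bpV may matter little. Recheck them at your preferred dose.
5. On day 4, compare both the positive fraction and the yield, which is that fraction times live cells per aggregate. Count live cells in unfixed sister wells.
6. Sort positives from sister wells and confirm SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. For clones without a reporter, sort CD9/ITGA6 double positives and stain them, since half or more may be other cells.

Evidence for omitting BMP4 is thin and the mechanism is unproven, so titrate each clone. None of these markers shows that the cells can make gametes.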